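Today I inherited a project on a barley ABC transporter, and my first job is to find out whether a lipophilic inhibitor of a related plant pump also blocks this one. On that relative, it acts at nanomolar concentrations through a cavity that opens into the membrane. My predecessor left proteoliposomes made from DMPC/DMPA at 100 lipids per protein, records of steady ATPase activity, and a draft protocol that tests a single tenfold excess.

That single point could make me discard a real inhibitor. Healthy turnover tells me that the pump tolerates these lipids, but says nothing about whether the compound can get through them. In short, saturated lipids, I should provisionally expect near-control activity at tenfold. The dose needed might be some thirty times that in a native-like bilayer. That figure has little behind it, and poor penetration is only a possible cause, so I need my own comparison.

I will reconstitute the pump in both DMPC/DMPA and a mixture resembling its home membrane in barley, at 100 lipids per protein. Each gets 1, 3, 10, 30, 100 and 300 inhibitor molecules per protein for one hour at room temperature, and each series is normalized to its own solvent control.

Simply adding more would be hard to interpret. With R inhibitors and L lipids per protein, the membrane mole fraction can reach R/(R + L), or 75% at my top dose, where aggregation or bilayer damage could mimic inhibition. I will favor lipids that preserve basal activity and allow inhibition at a low dose.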